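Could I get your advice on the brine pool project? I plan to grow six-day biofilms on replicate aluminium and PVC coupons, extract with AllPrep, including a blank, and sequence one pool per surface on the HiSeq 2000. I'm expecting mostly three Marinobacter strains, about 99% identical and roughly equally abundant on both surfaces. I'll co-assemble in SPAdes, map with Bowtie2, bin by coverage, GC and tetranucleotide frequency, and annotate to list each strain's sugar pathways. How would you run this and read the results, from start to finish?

The limiting quantity is the information available to separate strains. Three genomes of roughly 4 Mb, sharing even 10 Gb of sequence, receive about 800-fold coverage each, so depth is ample. However, 99% identity means about one difference per 100 bases. Roughly 60% of 55-mers will match between any two strains, and longer conserved stretches will exceed the few hundred bases spanned by a read pair. SPAdes will therefore collapse shared regions into consensus or break them into fragments, and Bowtie2 will map reads across strains.

Binning cannot repair this. GC and tetranucleotide frequencies will be practically identical, and coverage is about 1:1:1 on both surfaces. Collapsed core contigs will have roughly three times the depth of strain-specific contigs, but nothing indicates which strain owns the latter. Sugar utilisation genes often lie in these variable regions. A merged bin could look complete and clean by marker genes while combining pathways that no single cell has, and the blank would not reveal it.

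The likely result is one composite Marinobacter bin plus unassigned fragments, supporting only a population-level pathway list. For strain-level answers, grow the biofilms as planned, but plate some material on marine agar at suitable salinity before extraction. Distinguish isolates by genomic fingerprinting, since 16S may be identical, then sequence and annotate each strain separately, ideally with long reads. Map the two pools to strain-specific variants to estimate abundance, and confirm pathways by growth on individual sugars. If culture fails, use accurate long-read metagenomics with strain phasing.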